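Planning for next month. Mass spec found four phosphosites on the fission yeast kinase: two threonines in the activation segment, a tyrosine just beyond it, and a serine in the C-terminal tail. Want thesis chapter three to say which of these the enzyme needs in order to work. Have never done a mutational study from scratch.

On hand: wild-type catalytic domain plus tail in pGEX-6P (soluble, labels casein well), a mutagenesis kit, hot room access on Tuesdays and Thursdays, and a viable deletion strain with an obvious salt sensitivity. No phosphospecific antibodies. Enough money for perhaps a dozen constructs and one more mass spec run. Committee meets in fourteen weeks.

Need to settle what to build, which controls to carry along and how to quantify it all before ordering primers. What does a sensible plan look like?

I'd test each site for both activity in vitro and rescue of salt sensitivity, since a site can be dispensable on casein yet essential in cells. Make six pGEX mutants: each Thr to Ala, the double, Tyr to Phe, Ser to Ala, and a kinase-dead control (catalytic Asp to Asn). Spend the other six constructs on full-length, tagged wild type, kinase-dead and the four singles, integrated in the deletion strain under the native promoter, because overexpression can hide defects.

Use the mass spec run early on bacterial wild type, unless that was your original sample. A site that needs a yeast kinase will be unmodified in E. coli, so only the rescue can test its phosphorylation.

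Purify three independent preps alongside wild type, cleave the GST, which dimerises, from half of each, and match molar amounts by Coomassie. Assay cut and uncut together, since a tag can affect a loop mutant while sparing wild type. Start with 20 to 50 nM kinase, 0.5 mg/ml casein, 10 mM magnesium chloride and 100 µM ATP with 2 to 5 µCi of label at 30°C. Sample at 5, 10 and 20 minutes, include a no-enzyme lane and phosphorimage the gels. Subtract the kinase-dead background and report linear rates as a percentage of wild type in the same format, showing each prep.

For rescue, spot fivefold dilutions of two independent integrants on plain medium and two or three salt concentrations, beside the parent and deletion strains. Blot for the tag so that you don't mistake instability for inactivity.

Allow three weeks for cloning and sequencing, four for preps and strains, and four for assays, leaving three for slippage and writing. Pilot the wild-type assay now to save hot room days.

If money remains, first retest any dead loop mutant as an MBP fusion, with matching wild type and kinase-dead, since cleavage may not undo misfolding. It's unclear how often this changes the verdict, but name the construct in your conclusions. Then try Thr to Ser at any essential threonine, or Glu as a phosphomimic, though Glu often fails in activation loops. Interpret a dead mutant cautiously if the residue lies in the conserved P+1 loop, where the side chain itself may be needed.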